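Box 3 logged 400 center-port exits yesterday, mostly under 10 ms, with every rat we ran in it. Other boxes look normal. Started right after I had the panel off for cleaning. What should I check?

Most likely the center-port infrared emitter or detector got nudged when the panel came off. A barely aligned beam flickers with any vibration, and events under 10 ms are too fast to be real head withdrawals.

Watch the raw input with the box empty while you tap the panel and wiggle the cable. Repeat with the beam fully blocked by something opaque, then work through these:

- Flicker only with the beam clear suggests poor alignment or cleaner residue. Wipe both lenses with a damp swab, dry them, seat them squarely and tighten the mounts.
- Flicker that follows cable movement points to a loose connector or pinched wire. Power down, reseat the plug, dry any moisture and look for wire trapped under the panel or screws.
- Flicker that stops with the cue and house lights off means stray light is reaching the detector, so look for a displaced shield.

If nothing shows up, swap the center sensor with one from a good box. Replace it if the fault follows, and otherwise try another cable and input channel. You should get exactly 20 exits from 20 manual pokes before running rats.

Flag all Box 3 sessions since the cleaning, because false exits may have aborted holds and cost rewards. Fix the hardware before adding any debounce, which could hide the fault.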